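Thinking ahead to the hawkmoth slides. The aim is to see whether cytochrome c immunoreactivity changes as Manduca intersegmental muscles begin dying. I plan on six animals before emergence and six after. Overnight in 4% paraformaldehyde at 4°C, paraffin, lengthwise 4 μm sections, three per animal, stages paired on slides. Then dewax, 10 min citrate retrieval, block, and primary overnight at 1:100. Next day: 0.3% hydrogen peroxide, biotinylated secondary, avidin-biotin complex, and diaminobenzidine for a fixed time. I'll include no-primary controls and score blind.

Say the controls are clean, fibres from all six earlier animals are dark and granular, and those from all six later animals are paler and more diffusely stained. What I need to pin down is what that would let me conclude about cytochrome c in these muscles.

Mitochondria contain endogenous biotin, which citrate retrieval can expose, so avidin-biotin detection could produce dark granules without any cytochrome c staining. However, that would also appear in the identically processed no-primary controls, and those are clean. Pairing stages on slides, fixed development and blind scoring make a processing difference unlikely too.

With all six animals per stage agreeing, I could conclude that cytochrome c immunoreactivity becomes weaker and less granular as these muscles begin dying. That fits release from mitochondria, loss of the protein, or both. The staining would not separate those mechanisms, but it would answer my question: the immunoreactivity does change.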